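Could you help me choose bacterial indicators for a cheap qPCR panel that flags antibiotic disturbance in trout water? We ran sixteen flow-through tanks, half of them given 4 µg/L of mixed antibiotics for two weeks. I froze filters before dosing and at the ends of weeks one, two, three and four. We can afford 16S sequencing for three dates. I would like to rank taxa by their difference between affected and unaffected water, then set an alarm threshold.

Your ranking and threshold both depend on which samples count as affected. Water can lose its shift within a week of washout, even with fish skin still altered, and a low dose may take two weeks to show. Pooling everything after dosing began would dilute real indicators and pull the threshold towards normal water.

1. Sequence treated and control tanks from week two first, as this is the likeliest contrast. Add the baseline, then week three to test fading. Choose week one instead if early warning matters more.
2. Reserve two tanks per group for validation.
3. In the other twelve, subsample to equal read depth and calculate Bray–Curtis dissimilarities. Run PERMANOVA within each date, permuting whole tanks. Controls must come from the same day because they also drift.
4. Compare treated-to-control distances with control-to-control and baseline distances. Read R², the treatment sum of squares divided by the total, alongside p. Chance alone averages 1/(n−1), about 0.09 for twelve tanks.
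5. Assign labels from those comparisons, which is the step that matters most. Baselines and controls are undisturbed. Treated week-two water is disturbed once divergence is confirmed. Week-three water has no detectable disturbance unless excess divergence remains. Week-one water is uncertain. Omit ambiguous sets and store exposure history separately.
6. Rank taxa using only confirmed disturbed sets and their same-day controls, favouring changes that are consistent across tanks. Run the candidate qPCR assays on training extracts and set the threshold from those readings.
7. On the reserved tanks, check that the panel's score rises with exposure and falls after washout.

The expected timing comes from limited evidence, and weak statistical power can resemble fading. Measure it again before using the panel with ponds, recirculation, therapeutic doses or lingering residues. Tell users that a quiet panel does not prove that their trout have recovered.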